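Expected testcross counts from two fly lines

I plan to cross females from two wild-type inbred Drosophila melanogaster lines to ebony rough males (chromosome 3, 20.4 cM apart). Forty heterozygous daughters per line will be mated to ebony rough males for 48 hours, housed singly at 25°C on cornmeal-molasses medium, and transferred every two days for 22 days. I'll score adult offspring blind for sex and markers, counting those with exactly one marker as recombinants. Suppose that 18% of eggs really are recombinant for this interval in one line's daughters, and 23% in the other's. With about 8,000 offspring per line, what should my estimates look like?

Each offspring reveals one maternal chromosome, so the fraction with exactly one marker estimates the recombinant fraction directly.

Marked flies may survive less well, but this largely cancels. The parental classes carry zero or two markers and the recombinants carry one each, so both totals lose a similar share. Even if each marker independently cut survival by 20%, parentals would average 0.82 survival and recombinants 0.80. Your estimates would become about 17.6% and 22.6%, leaving the gap intact. A serious distortion would need severe or strongly interacting survival defects, which are unlikely with these markers in uncrowded vials.

With 8,000 offspring, the binomial standard error is roughly 0.45 percentage points per line and 0.64 for the difference. Variation among mothers may widen this somewhat, so use females as your replicates.

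Expect about 1,440 and 1,840 recombinants, giving estimates near 18% and 23%, each within roughly one percentage point. The five-point difference should be clearly detectable.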